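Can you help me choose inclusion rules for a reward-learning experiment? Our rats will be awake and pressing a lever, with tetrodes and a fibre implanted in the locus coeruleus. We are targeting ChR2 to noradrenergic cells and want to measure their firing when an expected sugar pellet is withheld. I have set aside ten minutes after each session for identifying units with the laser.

Most people would start with brief flashes and accept only prompt, tightly timed spikes. Passing that test is good evidence, but it misses slowly responding opsin-expressing cells in rat locus coeruleus. Slow responses are known in slices and under anaesthesia, so treat long-pulse identification as untested in your awake animals.

Confirm noradrenergic specificity by staining for dopamine β-hydroxylase. After each session, select spontaneously firing units with large spikes lasting 1 ms or more. Try 1 s pulses of 445 nm light at 20 mW, saving every unit that speeds up relative to baseline. Then assess locking with 5–100 ms pulses and write down the duration each needs.

Findings vary between labs, so also check long pulses in slices from your rats. Expect labelled cells alone to be excited. If unlabelled ones are excited too, state that the slow group may include indirectly driven cells.

Base your main reward-omission result on locked units, and show the slow responders in their own panel as candidate noradrenergic neurons.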